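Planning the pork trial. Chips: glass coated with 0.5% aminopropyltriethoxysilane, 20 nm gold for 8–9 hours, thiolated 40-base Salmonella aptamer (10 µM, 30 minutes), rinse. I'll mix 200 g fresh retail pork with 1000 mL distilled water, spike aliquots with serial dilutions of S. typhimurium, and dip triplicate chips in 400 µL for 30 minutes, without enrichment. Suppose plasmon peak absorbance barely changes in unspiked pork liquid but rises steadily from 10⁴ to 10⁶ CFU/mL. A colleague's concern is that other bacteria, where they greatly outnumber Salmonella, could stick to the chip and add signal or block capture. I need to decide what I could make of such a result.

The concern depends on other bacteria greatly outnumbering Salmonella, so the first step is to estimate how many there will be. Fresh retail pork typically carries roughly 10³ to 10⁵ CFU/g. Even if all of them washed off 200 g into 1000 mL, that would give roughly 200 to 20,000 CFU/mL. There is no enrichment, and a 30-minute dip allows little growth. The native flora should therefore be below or comparable to the 10⁴ CFU/mL spike, and at most a few percent of the 10⁶ spike. A large excess across that range would take meat approaching spoilage.

Could those bacteria be supplying the signal? The unspiked liquid contains the same flora, along with the same protein and fat, and it barely moves the peak. Every aliquot comes from one mixture, so that background is constant and cannot explain a rise that follows the added Salmonella.

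Could they be blocking capture? A 400 µL aliquot would hold up to about 10⁴ native cells. At a square micrometre or two each, they would cover only about 0.01–0.02 mm² even if every one stuck, which is a tiny fraction of a chip. Blocking would also weaken the response, so it could not create the rise. The concern does not alter the reading of this trial.

I can plot the mean absorbance change of the triplicate chips against log concentration and take the lowest level that exceeds the unspiked mean by three standard deviations as the practical detection limit.

Such a result would mean that the chip detects added S. typhimurium in fresh pork liquid in 30 minutes without enrichment, with a concentration-dependent response from 10⁴ to 10⁶ CFU/mL. That corresponds to roughly 5 × 10⁴ to 5 × 10⁶ CFU per gram of meat, in the presence of its normal flora.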